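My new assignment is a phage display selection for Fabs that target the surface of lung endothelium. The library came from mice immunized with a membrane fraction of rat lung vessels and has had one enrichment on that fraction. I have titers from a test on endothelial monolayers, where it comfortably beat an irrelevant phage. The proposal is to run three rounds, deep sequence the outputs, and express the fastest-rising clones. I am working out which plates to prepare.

A monolayer offers phage two sets of targets, the cells and the matrix they lay down. My immunogen probably included vessel matrix, so Fabs against it could be the majority. They would beat the irrelevant phage and climb the sequencing ranks just as surface binders do. Depleting on plastic or collagen would leave binders to laminin, fibronectin and much else.

I therefore need matrix from these same endothelial cells for every round, starting with the first. I will allow a week for deposition, strip the cells with 0.5% Triton X-100 and 20 mM ammonium hydroxide, rinse well, and stain to confirm that matrix survived. Each input goes onto blocked matrix in the cold, and only the unbound phage go on to live cells.

I will elute and titer both plates but amplify only the cell eluate. My progress measure is (cell output/cell input) divided by (matrix output/matrix input). I want it well above one, with cell recovery clearly above the control.

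This borrows from limited experience with yeast, so I will retest the leading Fabs on both substrates before trusting their ranks.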